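Dear colleague,

Cells of different kinds share more markers than any first survey can uncover, so a trusted label may take in strangers when you move it somewhere new.

My favourite example is smooth muscle actin, which identifies activated fibroblasts in damaged mammalian hearts. In surgically injured zebrafish hearts, fibroblasts activate without detectably raising it, and the extra stained cells seen when regeneration is chemically blocked lack a fibroblast reporter. Counting the stain credits the wrong population.

That brings me to your proposal.

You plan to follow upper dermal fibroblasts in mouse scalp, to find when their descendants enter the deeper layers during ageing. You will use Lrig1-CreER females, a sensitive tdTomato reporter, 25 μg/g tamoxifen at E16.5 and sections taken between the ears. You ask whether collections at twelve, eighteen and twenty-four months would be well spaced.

That schedule takes the label's initial territory on trust, and any other cells it includes will look like new arrivals. Red is your actin stain, and fibroblasts that have long lived deep are the cells it might misidentify. You could wait a year and ascribe to ageing a pattern present since youth. Unlike a stain, your label is inherited, so staining for current Lrig1 won't resolve this. You need an early baseline.

In back skin, efficient E16.5 induction gives label well beyond the upper dermis: many dermal sheath cells, reticular fibroblasts and scattered Sca1+ cells in the fat. I suspect that scalp is similar, but you must look. Add a pilot collection shortly after birth and a young adult group, with uninduced controls. Keep induction identical and collect all adults in telogen. Record the labelled proportion of PDGFRα+ cells by compartment and animal, with sheath on its own, and measure every later change from the young adult values.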